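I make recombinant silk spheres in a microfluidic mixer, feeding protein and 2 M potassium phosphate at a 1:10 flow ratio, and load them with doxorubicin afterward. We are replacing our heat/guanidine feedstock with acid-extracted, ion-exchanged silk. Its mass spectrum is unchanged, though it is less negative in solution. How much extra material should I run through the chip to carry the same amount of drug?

You might need less. Without guanidine treatment, acid-extracted silk can become the more negative material once assembled and carry substantially more doxorubicin. This is unconfirmed on chips, so run both feeds at identical settings and concentrations.

Measure the washed spheres' zeta potential in 10 mM NaCl. Expose 1 mg overnight to 1 ml of 25 µg/ml doxorubicin, subtract the drug left in the supernatant, and size your run from that uptake. Precipitating the new feed and redissolving it in guanidine thiocyanate should restore small, smooth spheres, but you would need to reassay charge and loading.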